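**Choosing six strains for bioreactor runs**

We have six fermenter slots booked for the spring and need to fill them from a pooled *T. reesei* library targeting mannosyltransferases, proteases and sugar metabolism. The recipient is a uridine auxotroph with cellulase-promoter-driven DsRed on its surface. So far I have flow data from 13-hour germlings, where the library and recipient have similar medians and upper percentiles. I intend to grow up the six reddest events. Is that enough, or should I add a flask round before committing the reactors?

Add the flask round, but above all, draw your candidates from an older culture. Your targets probably restrict yield only when secretion is intense. At 13 hours good clones can be indistinguishable from the recipient, so your six reddest may be little better than a blind draw.

Induce for days and make the mycelium sortable by removing its walls. Even with surface-displayed DsRed, the protoplasts remain fluorescent enough. Carry the parent through alongside the library.

1. Inoculate fresh spores into minimal medium with 2% glucose and grow for 24 hours at 28 °C.
2. Move one-tenth volume to minimal medium with 2% microcrystalline cellulose, and shake for 72 hours at 160 rpm.
3. Digest the harvested hyphae at 30 °C in osmotically stabilized buffer containing 10 mg/mL lysing enzymes and 1 mg/mL cellulase, until protoplasts are plentiful.
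4. Filter away hyphae and cellulose, and keep the cells in about 1 M sorbitol.
5. Look for library events brighter than the parent's range. If they are missing, repeat with a later harvest.
6. At low pressure, sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. Roughly a third will recover, so fill ninety wells for thirty candidates.
7. Shake gently for 96 hours at 28 °C, then spot 10 µL onto potato dextrose agar to sporulate.
8. Measure endoglucanase around day five of flask induction. Divide by mycelial protein, since leftover cellulose inflates dry weight. Compare with a marker-matched parent, as your auxotroph may underproduce.
9. Give the slots to the six best confirmed producers.

Expect useful gains to be under twofold, and some bright clones to disappoint. Support for this approach is limited: the effect of timing hasn't been separated from those of inducer and cell form, and the fluorescence could be internal. Put some randomly picked transformants in the flask round to see how much sorting helped.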